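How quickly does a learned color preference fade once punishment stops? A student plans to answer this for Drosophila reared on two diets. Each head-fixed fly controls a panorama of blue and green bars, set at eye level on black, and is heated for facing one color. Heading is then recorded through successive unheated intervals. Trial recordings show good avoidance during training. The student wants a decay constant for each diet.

The usual approach is to accept training avoidance as proof of learning and fit the subsequent decline, but this layout may leave no memory to decline. A fly can escape heat, and distinguish the colors, without remembering which was punished.

Each unheated interval gives P = (safe time − punished time)/total time. Suppose P(t) = P₀ × exp(−t/τ) + noise. The curve's sensitivity to τ is P₀ × (t/τ²) × exp(−t/τ), which vanishes as the initial memory P₀ approaches zero. Every decay constant then fits about equally well.

On black, P₀ can be near zero for patterns at or below the eye's equator, and for color it tends to peak around 20° above. Frontal retinal elevation is approximately pattern elevation minus upward head pitch. Therefore, level the heads and center the bars at +20°, with edges 0.176R and 0.577R above the eye for a drum of radius R.

This angle is a starting value, so confirm clear heat-off memory in your own stock. Then run both diets with identical geometry and fit P₀ and τ for each.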